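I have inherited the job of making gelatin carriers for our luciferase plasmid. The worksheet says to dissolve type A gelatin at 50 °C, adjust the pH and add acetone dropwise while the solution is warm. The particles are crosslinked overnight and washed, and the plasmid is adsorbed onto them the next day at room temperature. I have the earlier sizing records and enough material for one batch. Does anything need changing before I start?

Warm gelatin would worry me if its free chains were assembling with plasmid in water. In that process, mixing near 55 °C gives much larger, less uniform particles, so I would cool to 37 °C first and save any heating for stabilization afterward. Here, though, acetone forms the particles with no DNA present. The plasmid only meets finished, crosslinked spheres at room temperature, so there is no hot complexation to avoid. I will follow the worksheet at its stated temperatures and compare the size with the earlier records as usual.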